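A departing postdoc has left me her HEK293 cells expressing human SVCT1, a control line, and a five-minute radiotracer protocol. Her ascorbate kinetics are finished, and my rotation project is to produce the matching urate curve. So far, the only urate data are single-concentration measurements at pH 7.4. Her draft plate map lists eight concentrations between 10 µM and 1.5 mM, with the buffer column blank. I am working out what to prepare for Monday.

My first job is a side-by-side test of 10 µM urate at pH 7.4 and pH 10. The top of her map will be hard to dissolve in neutral medium, so this test decides whether I can use alkaline medium for the curve.

I predict a ratio close to one. Counting only the monoanion and allowing for unhappy cells would suggest something like 0.4, but SVCT1 urate uptake does not follow that arithmetic in such a brief assay. Support for this tolerance is modest, so I want my own confidence interval, a time course and a check of cell integrity.

For Monday, I need two Krebs–Ringer solutions with identical sodium, the alkaline one containing 20 mM CAPS. Both go on both cell lines. Cell counts per milligram per minute, divided by counts per microlitre of medium, give clearance, and subtracting the control line isolates SVCT1.

If the checks pass, all eight concentrations go into pH 10 buffer, and I fit clearance × S to Vmax × S/(Km + S). Km may land near my upper limit and be imprecise, and I must state its pH beside her ascorbate values. If they fail, I will report clearance at pH 7.4 wherever urate stays dissolved.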